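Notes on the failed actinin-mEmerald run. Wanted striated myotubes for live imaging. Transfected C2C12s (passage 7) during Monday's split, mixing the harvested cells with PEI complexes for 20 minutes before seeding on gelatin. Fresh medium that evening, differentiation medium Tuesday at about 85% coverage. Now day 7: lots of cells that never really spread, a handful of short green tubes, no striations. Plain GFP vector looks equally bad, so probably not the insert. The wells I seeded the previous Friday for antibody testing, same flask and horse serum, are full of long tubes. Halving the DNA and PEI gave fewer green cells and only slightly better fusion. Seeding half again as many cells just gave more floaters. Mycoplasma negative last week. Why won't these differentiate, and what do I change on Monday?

My best bet is transfecting in suspension. Freshly trypsinized C2C12s mixed with polymer complexes can stay rounded and fuse poorly, possibly because detachment and polymer together stress cells that need close contact. Extra cells don't rescue that. It happens with GenJet, and PEI may well do the same. Friday's wells clear the cells and serum, but also had longer to reach confluence, so low density is my second suspect.

On Monday just seed, then transfect the attached cells at about 95% confluence, Tuesday or Wednesday. Try both the full and half dose, in just enough serum-free DMEM to cover them (about 400 µL total per 35 mm dish). Add growth medium after 20 minutes at 37°C, then rinse and switch to differentiation medium about 3.5 hours later. Feed daily and allow 7 to 10 days for striations, watching for peeling after day 7.

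Since those timings are for GenJet, check with PEI by running untransfected and suspension-transfected wells alongside, switching each at matching confluence. If only the suspension well fails, it was the method. If everything fuses, you probably switched too early. If all the PEI wells fail, try GenJet or Lipofectamine 3000 on attached cells. For imaging pick dimmer tubes, since excess actinin obscures striations.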